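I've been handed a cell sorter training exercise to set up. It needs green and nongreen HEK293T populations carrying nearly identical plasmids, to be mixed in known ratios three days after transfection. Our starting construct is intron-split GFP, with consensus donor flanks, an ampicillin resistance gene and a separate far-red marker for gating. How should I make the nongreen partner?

Untransfected cells would ordinarily spoil the ratios, but the far-red marker lets me count only those with plasmid.

The words "nearly identical" tempt me to make the smallest disabling change possible. Small changes tend to leave some function, which abundance can magnify. I recall that E. coli missing a supply enzyme for a surface sugar still responds almost normally to an antibacterial protein needing that sugar, possibly because a remnant of a very common receptor is enough.

My obvious small change would be one splice donor base, and my abundance is plasmid copy number. Green cells in the supposedly nongreen stock would inflate every mixture, and trainees would blame their gating.

With consensus flanks, this reporter does stay substantially fluorescent after either donor base is changed, probably because the flanks sustain some splicing. It needs a second hit, in the other base or a flank. I'll therefore substitute both of the first two intron bases. Before mixing anything, I'll run that construct alone beside the parent and a far-red-only sample, and accept it if its green signal sits at background.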